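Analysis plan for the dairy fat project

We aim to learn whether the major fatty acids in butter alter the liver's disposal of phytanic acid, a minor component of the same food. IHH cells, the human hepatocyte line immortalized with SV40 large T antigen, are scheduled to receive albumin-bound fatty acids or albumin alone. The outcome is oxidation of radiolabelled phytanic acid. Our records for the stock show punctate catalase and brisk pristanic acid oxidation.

We will run the comparison in HepG2 instead, analysing treated against albumin-only rates in pmol per hour per mg protein. IHH lacks PEX7, leaving the PTS2 enzyme phytanoyl-CoA hydroxylase outside peroxisomes, so its already low α-oxidation could conceal a dietary effect. Our existing checks cannot detect this. Before dosing, we will stain both lines for thiolase (PTS2) and catalase (PTS1), requiring both markers to be punctate. The defect is documented in only one stock, but ours will remain excluded unless its import and α-oxidation prove comparable to those of HepG2.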